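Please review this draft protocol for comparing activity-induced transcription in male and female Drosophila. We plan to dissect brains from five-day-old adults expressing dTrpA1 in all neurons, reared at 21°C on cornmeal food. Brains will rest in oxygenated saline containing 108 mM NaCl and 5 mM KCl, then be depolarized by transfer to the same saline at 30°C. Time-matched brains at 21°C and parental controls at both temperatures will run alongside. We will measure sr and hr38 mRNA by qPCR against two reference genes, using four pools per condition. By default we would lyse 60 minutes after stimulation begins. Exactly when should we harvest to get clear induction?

The harvest must allow mRNA to accumulate without waiting so long that the response fades or the explants deteriorate. Both sr and hr38 are activity-regulated genes whose transcripts build up over tens of minutes, so an hour is a reasonable point to catch both. The exact peaks may differ, but clear induction does not require hitting either precisely, and oxygenated adult brains remain viable over this interval.

The stimulus should also be adequate. dTrpA1 is largely closed at 21°C and strongly activated at 30°C, and a brain transferred into warm saline equilibrates within seconds. The 5 mM KCl is an ordinary resting concentration, which is appropriate because the channel supplies the depolarization.

Stimulated brains are also nine degrees warmer, which could alter transcription, activate endogenous warmth sensors or shift the reference genes. The parental controls at both temperatures measure those effects. Dissection can itself induce activity genes, but the rest period and time-matched brains account for that background. Depolarization could affect a reference transcript too, although a large change in two stable housekeeping mRNAs within an hour is unlikely and would show in their raw Ct values.

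Between the sexes, differences in brain size and baseline expression are handled by normalization and by calculating induction within each sex. Channel dose could differ if the unspecified driver is X-linked, as elav-GAL4 C155 is, because dosage compensation can give hemizygous males more GAL4 than heterozygous females. Parental controls would not reveal this. An autosomal driver such as nSyb-GAL4 is therefore the appropriate choice, if one is not already being used, but this has no bearing on harvest time.

There is little risk of missing induction with the default timing. Harvest and lyse 60 minutes after transfer to 30°C, as planned.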